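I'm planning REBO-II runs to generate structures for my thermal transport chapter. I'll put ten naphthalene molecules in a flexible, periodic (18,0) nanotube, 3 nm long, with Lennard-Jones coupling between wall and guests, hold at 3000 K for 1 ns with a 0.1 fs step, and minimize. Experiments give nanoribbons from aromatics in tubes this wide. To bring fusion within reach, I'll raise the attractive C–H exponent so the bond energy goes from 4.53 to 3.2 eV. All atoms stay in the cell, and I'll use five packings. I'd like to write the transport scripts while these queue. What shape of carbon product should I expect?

An (18,0) tube is about 1.4 nm across, which leaves roughly 0.7 nm after the van der Waals gap. That fits either a narrow ribbon or an inner tube near (9,0), so width alone doesn't decide it. Your timestep is short enough for hydrogen at 3000 K, and Lennard-Jones coupling prevents guests from bonding to the wall.

The experimental ribbons stay open because their edges are terminated, so I need to ask whether yours would keep their hydrogen. Retaining every atom sounds reassuring, but you are weakening C–H while leaving H–H and C–C alone. Trading two C–H bonds for an H2 molecule, worth about 4.5 eV, originally costs around 4.5 eV before any new carbon bonding. With your change it costs about 1.9 eV, which a new C–C bond more than repays. You have therefore changed which product is favoured as well as how quickly it forms. Hydrogen can remain in the cell as H2 while the edges go bare, and the high temperature pushes the same way.

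Bare edges in that cavity should tend to curl and join. You have 100 guest carbons, and a (9,0) tube needs about 85 per nanometre, so there is far too little for an inner tube spanning the 3 nm cell. There is enough for a capsule a little over 1 nm long. One nanosecond may leave closure incomplete, and five packings will sample that variation while sharing the same energetic bias.

I would expect a short, defective, partly or fully capped inner tube, resembling an elongated fullerene, with H2 and perhaps some carbon chains alongside. I'm fairly confident you won't get a clean hydrogen-edged ribbon, though less sure of full closure. Write the transport scripts for a finite cage inside a host tube, without assuming the guest connects across the periodic boundary.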